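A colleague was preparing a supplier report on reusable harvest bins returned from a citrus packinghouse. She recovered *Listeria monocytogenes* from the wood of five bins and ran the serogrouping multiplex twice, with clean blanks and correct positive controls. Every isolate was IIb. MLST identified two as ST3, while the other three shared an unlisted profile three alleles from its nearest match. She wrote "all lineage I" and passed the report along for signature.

Reading IIb as lineage I is customary and usually correct, but it overlooks lineage III strains that carry the same marker, ORF2819. Her duplicate runs confirm the marker without establishing ancestry. Since lineage III can be abundant in fruit packing facilities, an unlisted profile from these bins deserves a closer look.

The ST3 isolates can be signed off as lineage I. The other three fall short of the six matching alleles needed to join a known clonal complex and should read "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

To finish, she should concatenate their seven MLST sequences, align them with representatives of each of the four lineages, and construct a neighbor-joining tree. Clear grouping with one lineage settles the assignment, even against the PCR. A poorly supported branch or disagreement among loci calls for genome sequencing. IIb stays in the report solely as a PCR result, with no serotype attached.

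No general rate is established for this error, and the tree may yet support her original answer.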